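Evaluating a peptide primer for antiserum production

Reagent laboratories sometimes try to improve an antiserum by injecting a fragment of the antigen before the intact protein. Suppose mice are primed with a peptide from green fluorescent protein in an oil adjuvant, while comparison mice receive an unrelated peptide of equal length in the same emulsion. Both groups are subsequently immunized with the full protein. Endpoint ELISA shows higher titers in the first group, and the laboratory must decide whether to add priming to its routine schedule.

A quick reading would credit the fragment with a gain that may really be a loss in the comparison mice. An unrelated peptide can depress subsequent titers by roughly half a log, or threefold, even when it lacks homology and appears nonimmunogenic after priming. The supporting evidence is slender, so each control must be checked through the complete regimen.

The essential remedy is a peptide-free baseline. Repeat the experiment with concurrent fragment (T), unrelated-peptide (C) and adjuvant-only (A) groups, all receiving identical protein immunizations. For mean log10 titers,

T − C = (T − A) + (A − C).

The first term on the right measures enhancement, and the second measures suppression by the control. Estimate all three contrasts by ANOVA with Tukey confidence intervals, expressing each as 10^difference.

Priming earns its place only when T exceeds both A and C. When T lies close to A and C lies below, the control explains the gap. Imprecise estimates support neither conclusion. Also test the final sera against the unrelated peptide, since antibodies to it may emerge only after protein immunization.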